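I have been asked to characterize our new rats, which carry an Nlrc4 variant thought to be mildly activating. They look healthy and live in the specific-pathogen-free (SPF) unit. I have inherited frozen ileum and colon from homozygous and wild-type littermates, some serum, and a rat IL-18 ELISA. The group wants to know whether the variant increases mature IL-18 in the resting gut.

What will my controls contain? Their commensals already induce IL-18, possibly enough to bury a mild mutation's contribution. Using littermates matches that background but leaves it there. If the frozen tissues differ in cleaved IL-18, I have my answer. If they match, I cannot call the variant silent.

In that case I need germ-free rats, where wild-type IL-18 should fall very low while mutation-driven IL-18 may persist. I will run the serum now, since an elevation would help justify months of rederivation.

I would breed germ-free heterozygotes, verify sterility, and compare homozygous and wild-type littermates alongside age- and sex-matched SPF groups. Those stay in because the variant might need microbial ligands. I will assay whole ileum and colon together, normalize to protein, and test, for each segment, whether the mutant-minus-wild-type gap is larger germ-free than SPF. Claiming maturation also requires a stronger 18 kDa band, since my ELISA may detect precursor.

The support for this comes from a single mouse line, so I must check that wild-type IL-18 really drops in germ-free rats.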